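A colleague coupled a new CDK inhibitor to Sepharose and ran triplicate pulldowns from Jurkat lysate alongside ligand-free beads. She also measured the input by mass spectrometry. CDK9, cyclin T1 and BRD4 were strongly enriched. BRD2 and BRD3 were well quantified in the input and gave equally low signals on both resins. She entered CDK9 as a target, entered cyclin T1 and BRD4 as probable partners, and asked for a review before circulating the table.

Her reading is sound, and the table can go out.

Calling BRD4 a partner becomes risky when BRD2, BRD3 and BRD4 are enriched together, or when the ligand has a record of enriching them, as VI16743 does. Kinase inhibitors can occupy bromodomain pockets without any obvious acetyl-lysine mimic. In those cases all three should be treated as putative direct binders pending competition, even with CDK9 on the beads.

Here the new ligand has no such record, and BRD2 and BRD3 were available in the lysate but were not enriched. They have closely related bromodomains, but lack the C-terminal motif through which BRD4 recruits CDK9-cyclin T. Recovering only the family member with that motif, together with the kinase and its cyclin, is just what indirect capture predicts.

The review therefore follows the ordinary steps.

1. Background should be defined by ligand-free beads. She has done this, using replicates.

2. Proteins described as unenriched must have been detectable. Her input measurements establish that for BRD2 and BRD3, and those values belong in the table.

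3. Enriched kinases that fit the inhibitor's design are listed as likely direct targets. Her CDK9 entry is appropriate.

4. Enriched non-kinases are matched to established interactions with those kinases. Cyclin T1 and BRD4 both fit, so "probably captured through CDK9" is suitable wording.

5. If she later needs a firmer claim, she can add a dose series of a selective CDK9 inhibitor to the lysate and check whether both partners leave the beads in step with the kinase. Competition with her own free ligand would establish specificity, but would not separate targets from partners.

Nothing in these data calls for relabeling BRD4 or making bromodomain mutants. The word "probable" already conveys the right amount of uncertainty.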